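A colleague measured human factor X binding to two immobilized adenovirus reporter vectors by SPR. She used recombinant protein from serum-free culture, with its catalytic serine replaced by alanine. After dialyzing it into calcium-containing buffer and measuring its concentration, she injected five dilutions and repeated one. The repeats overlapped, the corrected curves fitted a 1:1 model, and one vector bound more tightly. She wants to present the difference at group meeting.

Comparisons like this can go wrong when the factor X comes from plasma. Such stocks may contain active factor Xa, which reportedly interferes with certain adenovirus types and can make a shared reagent produce a false difference. They call for 125 µM GGACK for 30 minutes on ice, followed by dialysis.

Her protein, however, lacks the serine needed for catalysis. Even molecules clipped into the Xa form would be inactive, and serum-free expression introduces no plasma enzyme. The inhibitor would have no Xa activity to block, so her preparation was appropriate.

The remaining review is routine. She should confirm that the dilutions bracket each dissociation constant, that the tighter complex decayed enough to define an off-rate, and that particle loading was low enough to limit mass transport. With those conditions met, she can present KD = koff/kon from the global fits and report the difference as measured. Her slide should identify the recombinant variant, and she should assign the difference to hexon only if she has hexon-specific controls.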